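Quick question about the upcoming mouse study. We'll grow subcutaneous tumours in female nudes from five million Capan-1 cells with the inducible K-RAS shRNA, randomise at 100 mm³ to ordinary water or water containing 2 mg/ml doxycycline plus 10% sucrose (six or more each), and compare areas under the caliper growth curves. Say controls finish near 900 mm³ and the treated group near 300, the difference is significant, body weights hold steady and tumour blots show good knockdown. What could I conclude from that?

Your arms differ in doxycycline and sucrose as well as knockdown, so the first question is whether the drinking water could produce that gap. Doxycycline can inhibit mitochondrial translation and slow some xenografts. However, this routine induction dose gives plasma levels of roughly one to a few micrograms per millilitre, while strong growth inhibition generally takes more. Your tumours would have gained 200 mm³ against 800, or about half as many doublings. A modest drug contribution is plausible, but it is unlikely to explain most of that. Steady weights also argue against enough dehydration or reduced feeding to do so.

The hairpin could also hit another transcript, which a K-RAS blot cannot exclude. Still, Capan-1 carries an activating KRAS mutation and you would have confirmed loss of the protein in the tumours, making an on-target effect the more economical explanation.

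You could conclude that inducing the hairpin substantially slows established Capan-1 tumours, with about 75% less volume gain, supporting a dependence on K-RAS for their full growth. The tumours still tripled, so this would not show regression or a requirement for survival. These two arms cannot assign the entire effect to K-RAS: a non-targeting hairpin line on the same doxycycline and sucrose water would measure any contribution from the inducer, and a second hairpin or rescue would establish specificity. I would expect the interpretation to hold.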